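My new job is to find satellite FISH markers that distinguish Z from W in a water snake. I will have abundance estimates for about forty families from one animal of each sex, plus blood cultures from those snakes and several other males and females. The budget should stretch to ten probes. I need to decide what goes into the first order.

The usual move is to work down the female/male ratios, but that can discard useful markers and put an autosomal polymorphism first. The examples behind this worry are few, essentially one family per failure in a single frog species. I should therefore check it in the snake before committing all ten probes.

First, I will order the family with the highest ratio and two or three of high or moderate abundance that sit near 1. The largest families belong among my candidates. They could be scattered everywhere or mark every centromere, but such families also distinguish X from Y in some bugs and an owl monkey.

Second, I will put each probe on spreads from several females and several males, making sure both sequenced snakes are included. A variable site that fails to follow sex should then become apparent.

Third, I will compare where the signals lie on Z and W and how bright they are. A probe passes only if the difference holds from snake to snake.

Fourth, I will line up the leftover biased families, with the most abundant in each direction at the front. Behind them go rare families with ratios of at least 2 or no male reads. Those give W-exclusive probes in a ZW fish, which is enough reason to keep them.

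Why would a good marker score 1 while a useless one scores high? The reads count copies without locating them. Equal arrays on opposite arms of Z and W give identical totals, and sequencing more snakes could never expose that. Autosomal copies enter the totals too, flattening the ratio when shared and skewing it when my two animals differ.

If an unbiased probe passes or my leader is autosomal, a good part of the remaining money goes to abundant families at any ratio. If only the leader passes, biased families come next, with the rest still available. I will order the mixed starter set today.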